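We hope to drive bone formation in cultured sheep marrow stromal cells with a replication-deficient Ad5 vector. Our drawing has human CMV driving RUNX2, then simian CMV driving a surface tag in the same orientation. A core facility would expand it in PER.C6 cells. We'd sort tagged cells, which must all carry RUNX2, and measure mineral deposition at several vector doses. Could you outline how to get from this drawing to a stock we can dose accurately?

The usual approach is to sequence the plasmid, expand the vector and dose by tag-positive units. Its flaw is that a genome lacking RUNX2 could still express the tag. In ChAd63 grown in HEK293 cells, a gene between human and simian CMV can be lost almost completely within three passages, probably through promoter recombination despite only about 61% identity. With your backbone and cells, that is a risk to check.

1. **Redraw the vector.** Two single-cassette vectors at a titrated ratio would be simplest, but your sorting requires linked genes. First try human CMV for RUNX2 and human EF1α for the downstream tag, with different polyadenylation signals, at E1 of Ad5. This design can give a usable vector with other genes. EF1α's theoretical integration concerns matter for clinical use and needn't stop your culture work.

2. **Decide whether you need a promoter comparison.** The promoter pair is a likely but unproven reason that design fares better. Growing your construct with each pair side by side would settle it.

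3. **Check the passage you will actually use.** Ask the core for DNA from purified virus, and digest it beside the parental plasmid with enzymes that release RUNX2. A weakened RUNX2 fragment with new bands means rearrangement. Matching patterns exclude major loss.

4. **Quantify retention.** A digest can miss a small deleted population, so run digital or quantitative PCR for RUNX2 and the backbone. The retained fraction is (RUNX2/backbone in virus) divided by (RUNX2/backbone in plasmid). Multiply the total genome concentration by this fraction to estimate the concentration carrying RUNX2.

5. **Sequence the junction if there is loss.** A hybrid promoter confirms promoter recombination. Breakpoints elsewhere mean another promoter change may not help, as a burdensome insert could be favouring any deletion.

Begin sorting and the mineral assays with a stock whose digest matches its plasmid and whose retained fraction is close to one.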